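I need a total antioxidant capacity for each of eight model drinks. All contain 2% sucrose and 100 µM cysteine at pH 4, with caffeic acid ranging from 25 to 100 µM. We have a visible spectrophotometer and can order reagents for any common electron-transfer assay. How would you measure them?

You want one number to represent two chemically different reductants. That works only if their responses add, and when one can react with the other's oxidation products, the test itself may generate extra signal.

Your reductants are a phenol and a thiol, which together read high in FRAP, probably through such side reactions. That assay would overstate your drinks, and by differing amounts across the series.

Although a thiol may give almost nothing alone, a twofold molar excess can double a phenol's FRAP signal, and your particular pair can approach fivefold. This is assay bias, and simple recycling arithmetic tends to underestimate it. Use CUPRAC, which is additive within about 5% for such compounds. Mix 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate with 2 mL of diluted drink, and read at 450 nm after 30 minutes.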